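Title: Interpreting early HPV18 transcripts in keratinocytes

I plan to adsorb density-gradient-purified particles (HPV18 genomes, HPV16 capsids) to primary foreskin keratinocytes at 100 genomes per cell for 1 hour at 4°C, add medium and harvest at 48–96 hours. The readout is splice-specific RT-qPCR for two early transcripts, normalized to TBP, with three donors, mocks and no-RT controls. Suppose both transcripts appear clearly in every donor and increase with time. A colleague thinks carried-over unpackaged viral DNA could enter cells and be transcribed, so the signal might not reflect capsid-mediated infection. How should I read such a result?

The natural reading is that the particles delivered HPV18 genomes to the nucleus and early transcription followed. Splice-specific assays with clean mocks and no-RT controls identify processed viral RNA, and its rise over time argues against RNA carried in with the inoculum.

For your colleague's explanation to work, enough intact free DNA would have to survive purification and reach keratinocyte nuclei unaided. These preparations are normally nuclease-treated, and the gradient further separates capsids from free DNA. Even if a generous tenth of the input were unpackaged, that would be only ten copies per cell. Transfecting primary keratinocytes typically takes roughly a hundred thousand or more plasmid copies per cell, plus a reagent or electroporation. Unassisted uptake of trace DNA cannot plausibly give clear, increasing signals in all three donors.

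You should therefore read the result as capsid-mediated infection with early HPV18 transcription. Report each spliced transcript relative to TBP, by donor, as accumulating between 48 and 96 hours.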